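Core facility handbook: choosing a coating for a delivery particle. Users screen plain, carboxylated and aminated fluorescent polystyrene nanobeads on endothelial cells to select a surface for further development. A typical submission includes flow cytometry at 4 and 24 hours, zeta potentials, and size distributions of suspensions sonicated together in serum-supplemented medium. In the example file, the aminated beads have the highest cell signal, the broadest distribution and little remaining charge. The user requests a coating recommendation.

A quick recommendation would credit the amine coating with a signal that may come from clumping, which changes both delivery and uptake. Sonication itself can aggregate aminated beads under conditions that work for the other surfaces. Establish comparable suspensions before ranking them.

1. Size each stock in water by dynamic light scattering. A polydispersity index (PDI) under about 0.08 means little needs dispersing. Powders and clumped stocks may still require sonication.

2. Dilute each stock into the exposure medium and take two aliquots. Give one the submitted sonication and the other only a vortex. Read both immediately, with medium alone to show the serum background. This is the decisive step, because it separates handling from medium. Zeta potential cannot replace it, as almost uncharged beads may initially stay single.

3. Remove sonication wherever it alone adds width or larger peaks. When both aliquots are poor, review the medium, concentration and stock, because sonication cannot then be the whole explanation.

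4. Adopt the mildest preparation that consistently yields one main peak near bead diameter and a PDI of roughly 0.2 or less. Try vortexing first for aminated beads. Treatments may differ, since fairness depends on what the cells receive.

5. Check by electron microscopy for mostly single beads with occasional pairs or triplets. Scattering from small particles rises roughly as diameter to the sixth power, making rare clusters look abundant.

6. Prepare aminated suspensions immediately before use, and resize all types after the full incubation. Vortexed aminated beads can form small aggregates over a day, which makes the late time point harder to interpret.

7. Repeat the uptake screen if the preparation changed. Recommend the amine coating only if its advantage persists with matched dispersions.

The supporting evidence is limited and the mechanism is unknown. Repeat step 2 for any new supplier, size, medium or sonicator setting, and for the eventual carrier material.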